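A detached arthropod leg can spring straight after bending even when its isolated joints do not. In joints without extensor muscles, whole-leg recoil therefore does not demonstrate elasticity. Detachment removes trunk pressure, but the leg may still hold hemolymph.

In the millipede Spirostreptus spec. 1 “Tanzania”, freshly detached legs straighten in a fraction of a second after bending. Expect them to take several seconds once you remove the coxa, the basal segment, and expect isolated joints not to extend. In the centipede Lithobius forficatus, whole legs recoil similarly, but isolated joints stay fast. Their recoil depends on the joint membrane, and cutting it nearly abolishes extension. Squeezing the basal segments also extends this centipede's legs, so elasticity does not exclude a hydraulic contribution.

The likely explanation in the millipede is that its narrow coxa retains hemolymph, so bending generates the pressure that straightens the leg. However, the cuts could instead damage elastic muscles or a tendon spanning several segments. Whether local pressure contributes during walking is not established.

Simple detachment is enough if you only want to know whether passive extension needs the trunk. To identify the mechanism, include open, isolated joints by default in any species, whatever the shape of its coxa. One way is to kill the animals with ethyl acetate, keep them in 1× PBS, and film comparable bends at each stage. Keep bends few, since repetition alone seems to slow this millipede's detached legs.

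1. Test the leg attached, then detached with its coxa intact.
2. Remove the coxa and retest.
3. Isolate a joint by cutting both adjoining segments at mid-length. Open segments cannot hold pressure, so fast recoil now demonstrates elasticity.
4. If the joint recoils, cut its membrane from the ventral side until only the dorsal hinge connects the segments, and retest.

If opening the leg slows extension, separate fluid loss from damage. Make a small vent in a fresh detached leg, away from joints and muscle attachments, and compare it with an unvented leg bent equally often. If venting slows it, first try refilling and sealing without inflating it. Credit trapped fluid if speed returns, and otherwise report the cause as unresolved.

Fast recoil of a whole leg favors neither mechanism. Before calling a joint elastic, isolate it, leave both ends open, and see whether it still springs back.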